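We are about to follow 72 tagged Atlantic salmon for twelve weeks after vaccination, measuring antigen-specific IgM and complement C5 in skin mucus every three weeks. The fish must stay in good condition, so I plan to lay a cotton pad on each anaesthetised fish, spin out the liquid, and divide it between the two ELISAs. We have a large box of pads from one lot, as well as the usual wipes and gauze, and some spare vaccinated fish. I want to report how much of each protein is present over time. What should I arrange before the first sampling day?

Choose the absorbent separately for each protein before you commit to those pads. Materials retain proteins selectively, so using one lot throughout can simply give you consistently low readings. A constant proportional loss might preserve your rankings, but it would understate concentrations and could hide weak responses.

In salmon mucus, medical wipes tend to preserve specific IgM but lose C5, gauze tends to do the reverse, and cotton can lose both. Start with wipes for IgM and gauze for C5. The evidence covers few products and gives no correction factor, so check your own supplies.

1. Scrape mucus from about twenty spare fish.
2. Divide each sample into 300 µL aliquots, one per material and one control.
3. Load them into 0.45 µm centrifugal filters holding comparable amounts of each absorbent. The control filter holds none.
4. Spin at 13,000 × g for ten minutes at 4°C. Assay both proteins, keeping matched aliquots on one plate.
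5. Read concentrations from a standard or reference dilution curve, and calculate percentage recovery as 100 × absorbent concentration / control concentration.
6. For each protein, pick the material with high, consistent recovery in weak and strong samples. A nonsignificant loss does not prove full recovery. Use one material only if it passes for both.

Confirm that your choices yield enough liquid from live fish without harming the skin, especially gauze, whose performance on fish is less certain.

On sampling days, lay separate 2.5 × 7 cm pieces on untouched skin until wet, about fifteen seconds. Fix each material's position, because IgM can read higher near the tail. Keep each piece in its own filter tube on ice, spin within two hours, and freeze at −80°C, labelled by analyte. Never pool materials.

Check that IgM at a 1:2 dilution exceeds the negative control by three standard deviations. If it does not, consider an amplified ELISA, since serum is a poor substitute.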